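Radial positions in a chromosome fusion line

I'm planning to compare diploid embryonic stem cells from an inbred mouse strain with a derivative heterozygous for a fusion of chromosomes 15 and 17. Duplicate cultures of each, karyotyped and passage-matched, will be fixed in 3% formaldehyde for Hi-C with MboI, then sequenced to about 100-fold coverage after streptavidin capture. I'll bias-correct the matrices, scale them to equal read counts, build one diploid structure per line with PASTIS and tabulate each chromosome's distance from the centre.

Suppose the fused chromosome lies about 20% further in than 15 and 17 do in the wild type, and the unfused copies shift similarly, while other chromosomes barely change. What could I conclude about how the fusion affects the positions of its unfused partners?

Let's follow a contact made by the unfused chromosome 15. In the nucleus, it belongs to one particular copy, and formaldehyde preserves that. We cut with MboI, ligate, capture the junction and sequence it. Then we align the read, and here its identity is lost. Because the strain is inbred, the fused and unfused copies have essentially the same sequence, so their reads land in the same bins. The same happens for 17. Even at 100-fold coverage, we have almost no variants with which to separate them.

Our matrix therefore holds the sum of both copies' contacts, including a strong 15–17 signal from the fusion. Bias correction and scaling cannot undo that sum. PASTIS then has to share it between two modelled copies of each chromosome, using its assumptions and starting coordinates. It may draw both pairs together, or produce one joined pair and one free pair, but the reads do not tell it which copy made the contacts with the rest of the genome that set radial position.

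Could that be large enough to explain our result? Half the copies of 15 and 17 are fused, and contacts along one molecule are far more frequent than contacts between chromosomes, so it easily could. A similar shift in both copies is just what we might get if only the fused chromosome moved and its signal were shared out. Duplicate cultures would reproduce the effect, and the stable positions of other chromosomes only argue against a global distortion.

So we could conclude nothing about whether the unfused partners move. We can report that the pooled contacts of 15 and 17 change, consistent with an average inward shift in the model, though even the 20% is not a copy-specific measurement. To answer the question in these lines, we should use 3D FISH with paints for 15 and 17, identifying the fused territory and measuring the free copies separately. Alternatively, we could put the fusion in an F1 hybrid and use phased Hi-C.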